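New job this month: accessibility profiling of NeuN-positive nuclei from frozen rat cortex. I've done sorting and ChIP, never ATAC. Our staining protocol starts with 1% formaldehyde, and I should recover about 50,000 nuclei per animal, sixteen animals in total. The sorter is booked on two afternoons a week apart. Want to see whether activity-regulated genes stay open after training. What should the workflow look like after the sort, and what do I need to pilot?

Sort into BSA-coated tubes, pellet at 1,000 g for ten minutes, and tagment in 50 µl of Omni-ATAC mix with 2.5 µl of Tn5 for 30 minutes, at 37°C by default. Reverse crosslinks overnight at 65°C with SDS, salt and proteinase K, column purify, and amplify for about 8 to 12 cycles, including the initial 72°C extension. Aim for 50 million read pairs each.

On spare cortex, pilot unfixed nuclei against five minutes of 1% and 0.1% formaldehyde, at two Tn5 doses. Also try the 1% nuclei at 55°C, which can improve promoter signal after fixation at a slight cost to enhancers, though neurons may differ. NeuN stains well unfixed, so drop fixation if that wins. Compare TSS enrichment, complexity and enhancer coverage by shallow sequencing.

Balance trained and control animals across both afternoons, tagmenting the same day and at one temperature throughout. Look closely at enhancers, since promoters like Fos are already open at rest.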